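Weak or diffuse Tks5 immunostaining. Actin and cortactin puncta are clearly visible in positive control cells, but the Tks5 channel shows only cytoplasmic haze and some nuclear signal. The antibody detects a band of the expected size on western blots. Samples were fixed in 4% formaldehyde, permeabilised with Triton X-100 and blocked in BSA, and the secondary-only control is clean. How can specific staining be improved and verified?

The likeliest problem is that the antibody recognises denatured Tks5 but performs poorly in fixed cells. A clean secondary-only control does not exclude nonspecific primary binding, which probably explains the nuclear signal. The most reliable fix is an antibody with published, knockdown-validated staining of invadopodia in your species.

Fixation may also be masking the epitope, or soluble Tks5 may be obscuring the puncta. Compare your current protocol with 2% formaldehyde for 10 minutes followed by 0.1% Triton for 5 minutes, and with methanol at -20°C for 5 minutes. Use cortactin as the marker after methanol, which destroys phalloidin staining. For each condition, try the primary at 1:50, 1:200 and 1:500 overnight at 4°C, blocking with 5% serum from the secondary's host species. If haze persists, include 0.1% Triton in the fixative to extract some soluble protein. Take confocal sections at the ventral surface, since cytoplasmic signal can swamp puncta in widefield.

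Less likely, the puncta may not be invadopodia, because actin and cortactin also coincide on endosomes. Plate cells on fluorescent gelatin and check that some puncta overlie holes. Src-transformed fibroblasts make a particularly good control because their rosettes are rich in Tks5.

The quickest way to separate these possibilities is to express GFP-tagged, full-length Tks5 at a low level and stain with your antibody in far red. GFP puncta without antibody signal implicate the antibody or fixation. If both label the puncta, endogenous detection is probably limited by sensitivity. If GFP is also diffuse, revisit the cells and culture conditions.

To verify specificity, stain control and Tks5-depleted cells together, confirm depletion by western blot and image with identical settings. Knockdown also removes invadopodia, so lost puncta alone are not proof. Look for reduced overall signal and, ideally, agreement with a second antibody against a different epitope. If no antibody works, tagged Tks5 is an accepted fallback for localisation, although overexpression can increase invadopodia formation.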